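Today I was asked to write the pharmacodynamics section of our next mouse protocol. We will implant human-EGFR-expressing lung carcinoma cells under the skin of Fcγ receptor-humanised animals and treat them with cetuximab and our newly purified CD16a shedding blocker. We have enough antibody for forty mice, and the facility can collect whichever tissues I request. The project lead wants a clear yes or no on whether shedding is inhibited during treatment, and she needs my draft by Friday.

The usual choice would be to digest the tumours and look for higher CD16a with the blocker, but that assumes cleavage alone sets the surface level. Synthesis and internalisation contribute too, and tumour NK cells and macrophages can stain lower under a combination that restrains growth. Receptor engagement and TGF-β might explain this, although that is unproven. A low tumour value could not give us our "no".

I will specify blood NK cells as the primary endpoint, because cetuximab lowers their CD16a and blockade prevents the fall. Monocytes in the same tube may show no fall at all.

1. I will assign ten mice each to isotype, cetuximab, blocker and combination, giving 0.1 mg of each antibody on days 5 and 6, then weekly.
2. Before the endpoint, I will verify that the blocker does not compete with our anti-human CD16 clone.
3. On day 21, I will draw anticoagulated blood, lyse the erythrocytes and stain on ice without delay.
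4. I will identify NK cells as live CD45⁺CD3⁻NK1.1⁺ singlets with myeloid cells removed. Defining them by CD16 would discard the very cells that had shed it.
5. Using a fluorescence-minus-one boundary, I will plot 100 × CD16a⁺ NK cells / all NK cells for every animal.
6. I will require cetuximab to be lower than isotype, and only then test whether the combination is higher than cetuximab.

The blood and tumour contrast rests on one blocker, model and time point, so I want a pilot to size both differences before fixing acceptance limits. Another partner antibody would need its own check, since it might cause no loss.

If blood leaves doubt, I will stimulate NK cells with PMA and look for both retained surface receptor and reduced soluble receptor. Cells expressing non-cleavable CD16a would reveal whether the blocker itself slightly dims staining.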